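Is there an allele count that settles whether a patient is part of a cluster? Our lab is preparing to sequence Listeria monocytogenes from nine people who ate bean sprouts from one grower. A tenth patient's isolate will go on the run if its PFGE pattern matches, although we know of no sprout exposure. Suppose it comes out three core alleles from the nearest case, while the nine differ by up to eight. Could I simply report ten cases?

Best answer: Numbers like those arise because an outbreak has diversity of its own, while close relatives outside it may have accumulated very few differences. An unlinked PFGE match can therefore be closer to some cases than they are to other cases. A cutoff then lets it in, UPGMA on core genome MLST can put it inside the outbreak clade, and minimum spanning trees can obscure the separation even with whole-genome MLST. This is established within sequence type 5 for one scheme and software package, so treat it as possible in your setup.

Judge membership by clade instead:

1. Sequence the cases, unrelated PFGE matches, an outgroup of the same sequence type and, for a start, about fifty isolates from the grower.
2. Build a neighbor-joining tree from assembly-based or summary (combined) core allele calls, ignoring missing loci pairwise, and root it on the outgroup. This is the key change, and it can recover a separation that UPGMA misses. Don't rely on assembly-free calls alone, with which neighbor joining can also fail.
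3. Run UPGMA on the same calls, and compare the candidate's distances with the range inside the outbreak. Agreement with a wide gap means the algorithm is unlikely to matter. Disagreement or overlap, like your three against eight, means waiting for whole-genome and exposure data.
4. Confirm with a whole-genome MLST or SNP phylogeny. For SNPs, map reads to a closed outbreak genome, filter regions with three or more variants within 1,000 bp in any one genome, and build a bootstrapped maximum likelihood tree.
5. List the variants separating the candidate from every clade member, and inspect reads wherever methods disagree.
6. Pursue the food history and traceback, since falling outside the clade leaves a shared upstream supplier possible.

With your supposed numbers, report nine cases and one under investigation. Make it ten only when the whole-genome tree puts that patient inside the clade and the epidemiology is consistent.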